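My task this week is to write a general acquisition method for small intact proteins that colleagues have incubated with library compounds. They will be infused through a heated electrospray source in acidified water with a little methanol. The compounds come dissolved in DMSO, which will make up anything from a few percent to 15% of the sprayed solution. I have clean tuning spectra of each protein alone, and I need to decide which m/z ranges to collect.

Copying ranges from the tuning spectra would assume that DMSO leaves the envelope alone. Moving them to higher charge because DMSO evaporates slowly could be worse. Up to about 3% I expect little change, but at roughly 5–15% charge can fall even when acid has already unfolded the protein. Near 15%, I should allow for two or three fewer charges. Weak high-charge peaks might simply mean that the signal has moved.

First, I will work out the final DMSO concentration of each sample. For 10–15%, I will multiply the DMSO-free average charge by 0.85–0.9 and centre there until I can measure it.

Second, and most importantly, I will infuse each protein in its exact sample solvent with the final source settings and record the whole envelope. The evidence is limited and laboratories disagree, so this control decides the matter.

Third, because the concentration varies, I will scan it. I can merge a constant protein flow with a DMSO stream and a diluent stream, changing their ratio while holding total flow steady. About forty one-second steps should suffice. I must correct for dilution and for transit time to the source, and flush between runs.

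Fourth, at each relevant concentration I will calculate the average charge as Σ(zI)/ΣI, where I is the intensity at charge z. I will pick the adjacent states with the greatest summed intensity, because the mean and the tallest peak can differ.

Fifth, I will convert those states using m/z = M/z + 1.007, taking M as the average mass without any cofactor that acid releases.

Finally, I will verify that each selection contains the tallest peak and that sliding it one charge either way does not raise the sum. Repeating the DMSO-free control will reveal carryover. If anyone brings native buffers, unheated nanospray, much larger proteins or more than 15% DMSO, I will measure afresh without relying on my multiplier.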